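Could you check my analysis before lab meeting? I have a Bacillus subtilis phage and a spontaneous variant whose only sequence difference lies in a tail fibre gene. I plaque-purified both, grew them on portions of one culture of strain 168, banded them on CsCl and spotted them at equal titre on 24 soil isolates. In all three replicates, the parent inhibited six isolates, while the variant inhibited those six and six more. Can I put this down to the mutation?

The usual approach is to compare the spot patterns and assign the difference to genotype. Its flaw appears when stocks come from different bacterial strains, because the last host can shift the range severalfold even between purified phages with identical genomes. Both of your stocks came from one culture of 168, so that cause is absent and the usual reading holds.

Go ahead and report that the variant inhibits 50% of the panel, against 25% for the parent. Give the overlap as Dice similarity, 2c/(a+b), where a and b count the isolates each phage inhibits and c counts those shared. Yours is 12/18, or about 0.67. Show clear and turbid zones separately, and name the propagation strain in your methods.

The tail fibre mutation is the reasonable explanation, and you do not need a second propagation host for this comparison. If you want to say that the variant replicates on the six extra isolates, plate dilutions and look for individual plaques, since concentrated spots can clear a lawn without productive infection.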